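At first glance, I'd have read a rat's long wait per gram after a snack as strong satiety. But that ratio sets baseline waiting and leftover gut contents to zero, so the snack gets credit for both. The general point is that a contribution denied its own term inflates another.

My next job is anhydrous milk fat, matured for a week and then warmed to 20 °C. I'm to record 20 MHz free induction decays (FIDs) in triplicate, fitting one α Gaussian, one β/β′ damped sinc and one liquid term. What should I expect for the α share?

This model also declares that nothing exists beyond its chosen terms, so anything extra must swell one of them. Crystal signal outside the sinc would be my leftover food, and the Gaussian my snack. In cocoa butter, such fits can give up to about 30% α where there is none, probably for this reason, and can pick the wrong main polymorph. I suspect that milk fat will read high too, making maturation look incomplete, but I can't assume the size.

I'll use the approach that better matches diffraction in cocoa butter: 100 µs of FID joined to CPMG echoes, fitted with non-negative distributions. That means α restricted to 11–13 µs, β/β′ given sincs and 17–45 µs exponentials, semisolid at 50 µs–2 ms, and liquid above. Since milk fat may retain real α and need different windows, I'll check both fits against diffraction at 20 °C.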